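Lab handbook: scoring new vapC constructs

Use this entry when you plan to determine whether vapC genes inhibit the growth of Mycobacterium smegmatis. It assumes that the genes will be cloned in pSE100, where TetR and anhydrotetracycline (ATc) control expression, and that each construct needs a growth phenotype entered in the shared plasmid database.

1. **Transform every construct into cells lacking TetR.** Induction alone overlooks some inhibition. Rv3320c passes as negative on ATc, although its transformation yield without TetR is down a thousandfold or more.

2. **Run an equal amount of empty vector in parallel.** Competence varies between batches, so divide each construct's colonies per microgram by this control's. Inhibitors fall to a thousandth or less, while others can fall to about a tenth.

3. **Put the same DNA into TetR cells, omitting ATc.** This separates faulty preparations from inhibitory inserts.

4. **Induce the resulting transformants.** Spot tenfold dilutions on 0 to 50 ng/mL ATc to see the dose response. Sample any liquid cultures within hours, because counts can climb back by the next day.

5. **Verify negatives that matter.** Sequence the promoter and insert from transformants, and compare tagged protein with a known inhibitor by Western blot. Protein can be scarce even when unrepressed.

6. **Record both outcomes.** Enter "inhibitory" if either is positive. Enter "negative at the expression achieved" only when neither is.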